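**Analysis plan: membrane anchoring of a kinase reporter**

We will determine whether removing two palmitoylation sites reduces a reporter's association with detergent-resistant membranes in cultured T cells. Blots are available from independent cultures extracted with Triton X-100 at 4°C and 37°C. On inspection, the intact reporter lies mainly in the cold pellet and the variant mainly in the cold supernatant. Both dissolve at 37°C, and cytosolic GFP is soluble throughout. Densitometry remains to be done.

Compare the constructs using the existing 4°C fractions, and retain 37°C as the solubilization control. A third extraction near 20°C is warranted when both samples pellet in the cold and both dissolve in the warm, since those saturated readings can mask unequal association. Our variant is already released at 4°C while the intact reporter resists, so the cold extraction separates them.

For each culture, we will subtract local background from the bands and divide pellet signal by soluble signal, confirming that the lanes represent equal shares of each fraction. Exposures must fall within the detector's linear range. The cold ratios will be compared by Welch's t-test, using at least three biological replicates per construct, and reported individually alongside the mean difference and its confidence interval.

A lower ratio for the variant will be described as reduced association with detergent-resistant membranes. We will use microscopy to establish whether it still reaches the membrane, because a cytosolic protein would also be soluble. Conclusions about rafts in living cells will remain provisional.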